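A microscopist using a fluorescent tension probe would naturally assume that a high reading at a cell's outline means a taut bottom membrane. On glass, however, the rim reads high even where the cell is not advancing, probably because the image there includes upper membrane, which gives a higher reading.

A spectroscopist may similarly assign every peak in an extract of the brain pigment neuromelanin to the pigment. Yet so little dissolves that loosely associated compounds look prominent, and some peaks vanish on repeated extraction. In each case, the sample takes in more than the object named on its label.

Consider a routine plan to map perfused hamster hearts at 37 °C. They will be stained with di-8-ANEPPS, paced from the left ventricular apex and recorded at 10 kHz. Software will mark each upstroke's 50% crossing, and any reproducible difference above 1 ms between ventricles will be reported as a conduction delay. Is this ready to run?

A trace labelled "right ventricle" may also contain the septum, just as the rim includes a second membrane and the extract includes stray compounds. In similarly paced mice, upstrokes over this thin wall often have a slow second phase, probably septal. It raises the total amplitude and postpones the 50% crossing by about 2 ms. Hamsters may differ, but such an error would pass the reporting threshold, and would do so reproducibly.

The plan therefore needs another step. This contribution cannot be washed out, and cropping it could discard the region of interest. Instead, classify lightly filtered upstrokes and see whether late sites have two phases. Retime all sites by the peak Savitzky–Golay derivative, using the shortest stable window, and recalculate the delay. Since about 1 ms of error survives this in mice, report both timings and confirm any small remainder with unipolar electrodes before attributing it to conduction.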